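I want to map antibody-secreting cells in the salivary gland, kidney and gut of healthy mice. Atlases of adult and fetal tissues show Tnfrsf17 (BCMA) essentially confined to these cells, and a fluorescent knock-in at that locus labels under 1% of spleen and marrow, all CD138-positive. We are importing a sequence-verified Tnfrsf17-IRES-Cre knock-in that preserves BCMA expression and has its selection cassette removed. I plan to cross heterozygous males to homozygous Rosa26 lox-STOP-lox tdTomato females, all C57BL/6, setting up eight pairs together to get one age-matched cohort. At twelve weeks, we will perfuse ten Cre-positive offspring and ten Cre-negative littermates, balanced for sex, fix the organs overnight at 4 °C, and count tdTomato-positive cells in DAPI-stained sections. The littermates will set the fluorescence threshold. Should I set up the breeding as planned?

Your evidence for specificity is good for the stages it covers. The atlases and the fluorescent knock-in show where Tnfrsf17 is active when the tissue is sampled. Your cross will report something broader, because Cre removes the STOP sequence permanently. A cell will be red if it, or any ancestor back to the fertilised egg, ever made enough Cre.

Could an ancestor have done so? Brief expression in activated B cells might label some memory cells, which would be a modest error. The larger gap is the embryo's first days, which neither adult nor fetal atlases cover. A short pulse then would leave no trace in the adult fluorescent knock-in, since that protein decays and is diluted. In your mice, it could turn whole patches of kidney tubule, salivary acini or gut red, along with scattered stromal cells and leukocytes. With only DAPI alongside, you would count some of those as antibody-secreting cells and lose real ones in the glare. I don't know that this locus fires early, but nothing you have excludes it.

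The rest of the design is sound. Sequence verification and cassette removal make a construct artefact unlikely, and preserved BCMA should leave plasma cell survival intact. Bringing Cre through the father avoids protein deposited in the egg. Overnight fixation can add autofluorescence, especially in kidney, but identically treated littermates account for that. They cannot reveal unwanted recombination that depends on inheriting Cre, however, so they would look reassuringly dark even if their siblings were red throughout.

The line may well be fine, but a pilot costs about six or seven weeks, whereas failure in the full cohort costs nearly four months and eight litters. I would hold the eight pairs and set up two. At weaning, section your three organs and spleen from several Cre-positive pups and a negative littermate, and co-stain for cytoplasmic immunoglobulin, since CD138 also marks epithelia. If tdTomato is essentially confined to immunoglobulin-rich cells in every Cre-positive pup, set up the full breeding.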